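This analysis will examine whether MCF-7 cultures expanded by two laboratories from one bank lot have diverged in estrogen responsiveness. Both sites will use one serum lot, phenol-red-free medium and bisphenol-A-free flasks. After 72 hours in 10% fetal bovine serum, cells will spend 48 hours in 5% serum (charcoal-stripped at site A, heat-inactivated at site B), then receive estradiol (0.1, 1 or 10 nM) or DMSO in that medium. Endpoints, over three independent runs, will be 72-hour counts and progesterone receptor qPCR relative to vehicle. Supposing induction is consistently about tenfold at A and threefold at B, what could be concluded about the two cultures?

Fold induction depends on the vehicle baseline as much as on the stimulated value. Charcoal stripping removes most serum steroids, whereas heat inactivation leaves them largely intact. Site B's vehicle cells therefore remain exposed to estrogens, despite the shared serum lot and the precautions over medium and plastic.

The likely size is sufficient to matter. Unstripped serum at 5% supplies estradiol in roughly the low picomolar range, plus usable precursors, and MCF-7 responds at such levels. If identical cells reach 100 units of progesterone receptor transcript at both sites, baselines of 10 and 33 give tenfold and threefold induction. Counts would be compressed in the same direction, and higher estradiol doses would not restore the ratio.

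Operator or laboratory differences could also contribute, but they would have to produce a consistent threefold gap after normalisation to local controls. The serum treatment is much likelier and predicts the observed direction.

No divergence between the cultures can therefore be concluded. The smaller response at B most probably reflects an already stimulated baseline. Both cultures should be retested in the same batch of stripped serum, ideally side by side, with vehicle expression and counts compared as well as fold changes.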